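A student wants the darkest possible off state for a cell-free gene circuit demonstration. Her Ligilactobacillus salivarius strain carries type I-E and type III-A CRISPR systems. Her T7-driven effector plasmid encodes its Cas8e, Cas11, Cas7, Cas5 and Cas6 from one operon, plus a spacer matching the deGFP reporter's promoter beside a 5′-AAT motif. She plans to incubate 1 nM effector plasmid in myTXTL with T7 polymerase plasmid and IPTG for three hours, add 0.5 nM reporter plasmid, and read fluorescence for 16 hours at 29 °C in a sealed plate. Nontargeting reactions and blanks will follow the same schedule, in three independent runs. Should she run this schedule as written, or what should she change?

Your student's off state depends mainly on whether Cascade occupies the promoter before transcription begins. Because deGFP is stable, anything made early stays visible for the rest of the run. Her three-hour head start addresses this by allowing T7 polymerase, the Cas proteins and the guide to accumulate and assemble before the reporter arrives.

Having two CRISPR systems in the strain raises the question of whether she has the right Cas6, since the type III enzyme need not process type I-E repeats. However, hers comes in one operon with the Cascade subunits, which points to the matching enzyme. The rest of the type III machinery is absent from the reaction. She also has no need for Cas3, because Cascade binding at a promoter can block transcription without cutting DNA.

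The 5′-AAT motif is a plausible PAM for a type I-E system, many of which favour A-rich sequences, so I see no good reason to redesign the target. Nor is effector supply an obvious limitation. Each template yields many proteins, and even modest assembly should put Cascade in excess over 0.5 nM reporter.

Preincubation does consume some of the extract's resources and may lower the on signal. Still, myTXTL normally remains productive well beyond three hours at 29 °C, and her nontargeting reactions experience the same ageing and expression burden, so exhaustion would not be mistaken for repression. The blanks establish background fluorescence, while sealing limits evaporation.

She should run the schedule as written. I am fairly confident it will give a strongly repressed off state against a clearly visible nontargeting control, although the fluorescence may not fall all the way to the blank.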